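A bright, repeatable signal in a vesicle fusion assay invites the conclusion that fusion is extensive. Exchange the fluorescent probes between the two vesicle populations, however, and the signal may be faint. Dye transfer without fusion is one possible explanation. Replicates with the original labelling give no warning.

Agreement among simulations of a cyclic peptide can mislead too. Every run may hold the same wrong shape because the shared protocol cannot carry the molecule over an energy barrier. The mechanisms differ, but in each case consistency has been judged with a major source of variation locked in place.

**Worked case**

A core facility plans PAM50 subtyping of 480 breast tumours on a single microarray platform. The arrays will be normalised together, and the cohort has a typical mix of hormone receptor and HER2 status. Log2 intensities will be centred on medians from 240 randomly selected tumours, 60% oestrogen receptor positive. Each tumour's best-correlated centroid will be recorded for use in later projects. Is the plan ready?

The locked element here is the selection of 240 tumours, which corresponds to the labelling orientation or the simulation protocol. Another selection would shift the medians only slightly, but many tumours correlate nearly equally with two centroids. Later projects would treat as fixed properties some labels that were decided by the draw. Large, receptor-matched references leave about 5% of RNA-seq calls differing between runs. Microarrays can be about twice as unstable, although the evidence there is thinner.

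The plan needs another stage. Whereas swapping probes only exposes a discrepancy, rebuilding this reference reduces it. Keep the planned calls as provisional, and use all 480 tumours to obtain each gene's mean within each subtype. Take the unweighted average of these means, excluding Normal-like if it is scarce, subtract it from the original log2 intensities and classify afresh. About 1% disagreement remains on RNA-seq, and a few per cent may remain on arrays. Measure it by repeating both stages from ten random subsets, and annotate tumours that switch or are nearly tied.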